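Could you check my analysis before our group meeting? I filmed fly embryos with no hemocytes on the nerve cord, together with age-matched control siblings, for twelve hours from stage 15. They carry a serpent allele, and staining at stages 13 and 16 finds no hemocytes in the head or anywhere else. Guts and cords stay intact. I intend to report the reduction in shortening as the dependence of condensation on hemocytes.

Your comparison is sound. A bare cord misleads when hemocytes remain stuck in the head, as with dominant-negative Rac, depositing collagen IV there and adding damage that worsens condensation. Your stains show no hemocytes anywhere, so there are no stranded cells to do that.

Go ahead and calculate S = (initial length − final length)/initial length for every embryo. Using the group means, report 1 − S(mutant)/S(sibling) with a confidence interval. Present it just as you intended, as the proportion of normal shortening lost without hemocytes.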